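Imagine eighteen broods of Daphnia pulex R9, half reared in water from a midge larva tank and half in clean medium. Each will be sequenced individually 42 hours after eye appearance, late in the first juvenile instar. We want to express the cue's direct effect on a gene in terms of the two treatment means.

First plot the broods' principal components, colored by treatment and the premolt markers kkv and nvd1. R9 broods this old form two expression groups, possibly because one lags in molting.

Let g be a gene's group gap, c its cue effect, and p and q the fractions of treated and control broods in the low-marker group. Then:

mean difference = c + g(p − q).

Overall, group gaps exceed cue effects, so imbalance matters. Within one group, the second term vanishes. Where markers overlap between treatments, compare inside a group replicating both, with the markers' first principal component as a covariate. This can subtract real effects, so present unadjusted estimates alongside.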